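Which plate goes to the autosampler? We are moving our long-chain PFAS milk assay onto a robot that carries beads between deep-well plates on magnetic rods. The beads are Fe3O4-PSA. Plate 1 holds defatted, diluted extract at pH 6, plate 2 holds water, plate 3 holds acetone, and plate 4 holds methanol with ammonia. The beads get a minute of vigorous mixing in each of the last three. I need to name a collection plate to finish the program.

Best answer: Collect plate 3. Plate 4 looks right if you learned on WAX cartridges, but acetone can take long-chain PFAS off these beads in thirty seconds, and moving them by robot does not change that chemistry. Expect the ammonia to recover just what was left behind. Evaporate the acetone nearly dry, reconstitute in methanol, and use a polypropylene plate with a PTFE-free seal. The evidence is narrow and your mixing differs from sonication, so first run a known spike and assay every plate, dosing internal standards once the beads have left.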